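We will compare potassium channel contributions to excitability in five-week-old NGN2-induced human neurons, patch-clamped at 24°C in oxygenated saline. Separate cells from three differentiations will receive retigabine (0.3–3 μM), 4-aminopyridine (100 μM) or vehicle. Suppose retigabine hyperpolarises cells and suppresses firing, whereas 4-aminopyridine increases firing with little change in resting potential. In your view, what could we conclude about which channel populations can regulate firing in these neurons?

The two drugs probe different conductances. Retigabine shifts the opening of neuronal Kv7 channels towards more negative voltages, adding potassium current near rest, which should hyperpolarise cells and oppose firing. At 100 μM, 4-aminopyridine mainly blocks Kv1 and Kv3 channels, which open largely during depolarisation and shape threshold and repolarisation. Blocking them can therefore increase firing with little effect at rest.

Retigabine can also enhance GABA-A currents, but this would have to supply substantial inhibition to explain the result. That action generally needs roughly 10 μM or more, and NGN2 cultures are predominantly glutamatergic, so it is unlikely to matter at 0.3–3 μM.

Another possibility is that 4-aminopyridine raises firing by increasing transmitter release from neighbouring neurons. This would require enough extra synaptic drive to change spiking, which should be visible as synaptic events or bursts in the recordings. It could contribute to spontaneous firing but is less likely to dominate responses to current steps. It would still reflect sensitive potassium channels in these neurons, and glutamate receptor blockers would be needed only to assign the effect strictly to the recorded cell.

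Recording at 24°C slows gating and changes absolute firing rates, but it applies to every group and should not reverse either effect.

The results would support the conclusion that at least two pharmacologically distinct potassium channel populations can regulate firing. Functional Kv7 channels can hyperpolarise and quieten the cells when opened, while channels sensitive to low 4-aminopyridine, probably Kv1 with a possible Kv3 contribution, normally restrain firing without doing much to set the resting potential. The experiment does not identify subunits or show how much Kv7 current restrains untreated cells, which would require a blocker such as XE991.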